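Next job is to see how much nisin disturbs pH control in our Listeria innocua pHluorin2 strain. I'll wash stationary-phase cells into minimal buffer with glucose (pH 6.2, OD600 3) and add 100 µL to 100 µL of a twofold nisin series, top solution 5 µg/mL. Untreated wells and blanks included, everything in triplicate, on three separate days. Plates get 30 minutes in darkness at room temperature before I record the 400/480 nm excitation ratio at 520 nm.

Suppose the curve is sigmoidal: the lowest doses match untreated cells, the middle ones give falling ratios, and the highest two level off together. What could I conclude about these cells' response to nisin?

Let's follow a cell through the experiment. It leaves stationary phase, gets washed, and lands in glucose at pH 6.2. It can now make ATP and hold its cytoplasm more alkaline than the buffer, and its pHluorin2 is already mature. Could it run down while waiting? That would have to erase most of the pH gradient to spoil the assay, which is unlikely in half an hour with fuel available. Untreated cells share that wait, and their higher ratio would show that there was still a gradient to lose.

Now we mix, halving everything, so our cell sits at OD600 1.5 with at most 2.5 µg/mL nisin. The peptide crosses the wall, binds lipid II and forms pores, typically within seconds to a few minutes. Ions escape, protons enter, and the reporter responds almost immediately. A lightly hit cell may compensate by pumping protons, while a heavily hit one drifts to the outside pH.

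Could we be reading too early and missing damage at low doses? For that, much of the response would have to develop after 30 minutes. A stationary-phase envelope may slow entry, but our wait is still long compared with pore formation, and at this density binding should deplete the free nisin at low doses. Residual drift might nudge the midpoint, but it is unlikely to change the curve's shape or meaning.

So we can conclude that nisin disrupts pH homeostasis in these cells in a dose-dependent way. The lowest doses cause no detectable disturbance at 30 minutes, the middle doses lower the population's average internal pH, and the effect saturates at 1.25 and 2.5 µg/mL final, most likely because the gradient has collapsed towards pH 6.2. Intermediate ratios could mean partly acidified cells or a mixture of intact and collapsed ones. We can report the midpoint as an EC50 for pH disruption under these conditions, though it does not measure killing.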